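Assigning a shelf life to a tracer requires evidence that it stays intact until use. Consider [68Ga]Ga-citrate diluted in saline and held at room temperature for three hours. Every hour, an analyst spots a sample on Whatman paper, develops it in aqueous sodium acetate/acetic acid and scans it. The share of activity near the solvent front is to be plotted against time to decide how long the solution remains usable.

This plot could conceal deterioration. Under these conditions, free 68Ga can form two peaks, near Rf 0.2 and 0.95, and the second lies beneath the product, exaggerating purity. Keep the buffer but use iTLC-SG, which places free gallium near 0.1 and gallium citrate near 0.9. Calculate purity as 100 × counts above Rf 0.5 / total counts, corrected for background and decay. Measure colloid at the origin of another iTLC-SG strip developed in acid-citrate-dextrose. Because findings differ among laboratories, first verify that generator eluate alone leaves the product region empty.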